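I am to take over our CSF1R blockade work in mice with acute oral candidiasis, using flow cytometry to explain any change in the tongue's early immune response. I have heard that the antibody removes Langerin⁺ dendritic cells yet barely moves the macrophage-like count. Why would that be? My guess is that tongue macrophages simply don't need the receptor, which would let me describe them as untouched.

The pattern itself is something I can plan around. After four days of blockade, one day into infection, C57BL/6 tongues are depleted of Langerin⁺ dendritic cells, with no clear drop in Langerin⁻ macrophage-like cells, monocytes or neutrophils.

My explanation is only a guess, though. Nobody knows why the Langerin⁻ total holds. Infection brings Ly6C⁺CCR2⁺ cells into that gate, so new arrivals could be covering for lost residents. A single total would look the same either way, which means I have to take it apart.

I need four groups: antibody and isotype, each with and without infection. The infected isotype mice are my main reference, since infection lowers Langerin⁺ numbers by itself. The uninfected pair matters because recruits can shed their markers and pass for residents.

I can give AFS98 intraperitoneally, 2 mg on day −3 and 0.5 mg on days −1 and 0, and harvest on day 1. After trimming off muscle, I'll mince each tongue and digest it for 45 minutes at 37°C in 1 mg/ml trypsin, 2.4 mg/ml collagenase IV and DNase I, with no density gradient.

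Next I'll split live CD45⁺CD11c⁺MHCII⁺ cells by Langerin and CD11b. CD64 won't identify macrophages for me, because Langerin⁺ cells in uninfected tongue are CD64-high despite expressing the dendritic cell factor Zbtb46. In each Langerin⁻ subset, I'll estimate residents as Ly6C⁻CCR2⁻ and tally recruits separately. Everything gets reported as cells per tongue, and the Langerin⁺ loss tells me the dosing worked.

Even steady resident numbers won't justify the word "untouched", since surviving cells may not function. If residents drop, I'll call the depletion broad. If they hold while Langerin⁺ cells drop, I'll call it selective within that gate. In both cases I'll run a Langerin-specific experiment before attributing a response to the dendritic cells alone.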